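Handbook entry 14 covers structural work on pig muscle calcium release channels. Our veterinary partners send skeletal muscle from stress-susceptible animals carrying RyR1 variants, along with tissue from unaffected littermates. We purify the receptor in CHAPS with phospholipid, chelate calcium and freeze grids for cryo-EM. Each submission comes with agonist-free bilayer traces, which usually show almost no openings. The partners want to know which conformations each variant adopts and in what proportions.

Particle populations reflect the preparation as well as the protein. CHAPS with lipid can act as an activator, leaving a sensitized receptor mostly open although it is closed in resting bilayers.

1. Record variant and wild type with 2 mM ATP at 40 nM free calcium, because resting traces hide sensitization. If the variant is much more active, prepare for a possible open majority.
2. Give littermate protein identical detergent, buffer, grid support and processing, because fractions are interpretable only against a matched control. A closed control does not prove the conditions neutral.
3. Classify a pilot before booking a full session, because closed variant particles may be scarce or absent.
4. Assign states by inner helices and gate radius, because an intermediate cytosolic shell can sit above an open pore.
5. Check that open fractions rank like stimulated activity. This tests the prediction, which has thin support and does not hold for every disease variant.
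6. Report fractions with their conditions, because they are not open probabilities in the animal.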